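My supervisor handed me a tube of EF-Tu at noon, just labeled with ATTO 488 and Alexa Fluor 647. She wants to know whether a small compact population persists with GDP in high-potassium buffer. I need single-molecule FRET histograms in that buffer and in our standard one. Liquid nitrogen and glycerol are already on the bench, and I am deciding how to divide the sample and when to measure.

A small compact population is exactly what freezing could imitate. Even flash-frozen in 25% glycerol, this labeled protein sometimes thaws with extra molecules at efficiency 0.9–1, and I cannot predict which tubes will. So my working portion stays unfrozen, cold and dark, and I will take the earliest microscope slot. I will freeze only a reserve. Each reserve tube must match my fresh GDP measurements in standard buffer, judged by the fraction above 0.9. An increase beyond fresh replicate scatter means labeling anew. Shelf life on ice is unknown, so that check also starts every session.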